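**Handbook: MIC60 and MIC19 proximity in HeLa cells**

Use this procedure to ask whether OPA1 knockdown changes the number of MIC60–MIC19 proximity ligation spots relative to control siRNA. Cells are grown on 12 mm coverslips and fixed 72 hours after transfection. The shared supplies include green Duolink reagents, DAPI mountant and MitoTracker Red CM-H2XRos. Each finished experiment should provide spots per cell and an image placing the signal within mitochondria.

1. Prepare paired coverslips for each siRNA, because MitoTracker loading can suppress spot counts.
2. Give only one of each pair the dye before fixation. Dyeing everything may bias groups differently, as uptake depends on membrane potential.
3. Process the pairs together to keep them comparable.
4. Score spots per cell exclusively on undyed coverslips. The limited evidence offers no correction for dyed ones.
5. Take localization and mitochondrial content from the dyed partners, since extra mitochondria could explain extra spots. If potential differs, measure content by immunofluorescence.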